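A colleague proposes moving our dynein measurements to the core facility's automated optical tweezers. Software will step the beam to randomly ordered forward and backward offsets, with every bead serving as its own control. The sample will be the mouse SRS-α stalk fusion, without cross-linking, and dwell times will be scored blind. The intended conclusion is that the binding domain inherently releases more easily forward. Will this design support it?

The design will not establish that conclusion by itself. Randomization, pairing and blinding are useful, but every observation still comes from a trap jump. This construct releases faster forward under jumps while showing no detectable asymmetry under slow ramps. The backward rates agree, and the forward rates are higher with jumps. More carefully replicated jumps cannot reveal that dependence.

I recommend adding a ramp arm using the same protein preparation. Adopt the complete procedure, since the difference has not been pinned on any single component. Keep the beam stationary, move the stage each way at a nominal loading rate of 5.6 pN/s, and retain attachments that begin unloaded. Measure the actual loading rate from the last 200 ms before each rupture. Above 0.5 pN, multiply it by the rupture-force probability density and divide by the surviving fraction to obtain release rates.

Compare the arms direction by direction wherever both have ample events, withholding judgment if they scarcely overlap. Approve jumps for any range where they agree. Where they differ, present both results and replace the claim of inherent asymmetry with one of protocol dependence.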